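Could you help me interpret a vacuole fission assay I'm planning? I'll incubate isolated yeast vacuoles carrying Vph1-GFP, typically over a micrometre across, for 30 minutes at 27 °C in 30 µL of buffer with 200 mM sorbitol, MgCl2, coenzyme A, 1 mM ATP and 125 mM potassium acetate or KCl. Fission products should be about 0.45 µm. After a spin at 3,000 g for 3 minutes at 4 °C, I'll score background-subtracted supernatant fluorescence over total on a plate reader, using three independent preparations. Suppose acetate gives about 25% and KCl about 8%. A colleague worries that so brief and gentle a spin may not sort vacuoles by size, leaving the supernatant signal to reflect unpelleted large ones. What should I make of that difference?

If it holds across your three preparations, I would read it as roughly three times as much vacuolar membrane ending up in small fission products with acetate as with KCl. The spin should sort well enough to support that.

Three minutes at 3,000 g sounds gentle, but 30 µL of liquid is only about 3–4 mm deep, so the vacuoles have very little distance to travel. Sedimentation speed also scales with the square of diameter, so a 1–1.5 µm vacuole sinks about five to eleven times faster than a 0.45 µm product of the same density. As a rough estimate, if vacuoles are 0.02–0.03 g/mL denser than the cold buffer, a 1 µm vacuole moves 3–5 mm during the spin, a 1.5 µm one moves 8–12 mm, and a fission product moves 1 mm or less. Large vacuoles will therefore mostly pellet, while most products stay suspended.

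For leftover large vacuoles to explain your result, they would have to pellet much less efficiently in acetate. At 125 mM, the two salts give nearly the same density, viscosity and osmolarity, so any stragglers should add a similar baseline to both. That baseline is already contained in the 8% seen with KCl and cannot account for the extra 17 percentage points.

Report both percentages and the paired difference for each preparation, and conclude that acetate supports fission considerably better than chloride under these conditions.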